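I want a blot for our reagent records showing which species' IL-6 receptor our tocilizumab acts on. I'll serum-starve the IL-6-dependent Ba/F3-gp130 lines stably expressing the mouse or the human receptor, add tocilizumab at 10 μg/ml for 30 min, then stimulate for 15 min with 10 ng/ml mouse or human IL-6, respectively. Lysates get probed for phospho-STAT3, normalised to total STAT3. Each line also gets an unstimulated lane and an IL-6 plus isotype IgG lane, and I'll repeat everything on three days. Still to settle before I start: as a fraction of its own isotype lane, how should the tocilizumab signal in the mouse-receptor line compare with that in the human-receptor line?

Tocilizumab blocks the IL-6 binding site of the human receptor and doesn't appreciably recognise the mouse one, so the question is whether your conditions could obscure that difference.

One possibility is that the engineered mouse-receptor line has so much receptor that no blocking antibody could inhibit it. However, 10 μg/ml is about 67 nM antibody, against roughly 0.5 nM IL-6. Even at a million receptors per cell and a million cells per ml, receptor totals only about 2 nM. An antibody with low-nanomolar affinity would bind within minutes and occupy roughly 95% or more of the sites, so neither supply nor time is limiting. The few free receptors would have to sustain almost the whole response to hide inhibition, which is unlikely at this IL-6 dose.

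The line could also look resistant if STAT3 were active independently of the receptor. Its IL-6 dependence argues against that, and your unstimulated lane would reveal both this and any signal left over from culture. A blocking antibody against the mouse receptor, such as MR16-1, would formally demonstrate that the line can be inhibited, but you don't need it for this record.

Expect the tocilizumab lane to be close to 1.0 of its isotype lane in the mouse-receptor line, and roughly 0–0.2 in the human-receptor line, near the unstimulated level. Keep the antibody present during stimulation and run it as planned. That pattern supports recording the stock as active against the human receptor, with no detectable inhibition of the mouse receptor at 10 μg/ml.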